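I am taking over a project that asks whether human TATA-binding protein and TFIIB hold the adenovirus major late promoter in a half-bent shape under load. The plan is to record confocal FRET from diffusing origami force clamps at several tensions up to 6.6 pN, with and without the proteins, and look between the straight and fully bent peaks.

Finding something there won't answer the question. With these proteins, clamps give extra density at 0.4–0.5 that free duplexes lack, for reasons still unresolved, and my protein-free blank cannot expose it. I need the same labelled promoter off the origami, measured with and without both factors. Then I'll let the middle area float across my clamp conditions. If the density is missing from the duplex and steady within replicate error on the clamps, I'll fit it as a fixed-area nuisance Gaussian beside the two main peaks and make no half-bent claim.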